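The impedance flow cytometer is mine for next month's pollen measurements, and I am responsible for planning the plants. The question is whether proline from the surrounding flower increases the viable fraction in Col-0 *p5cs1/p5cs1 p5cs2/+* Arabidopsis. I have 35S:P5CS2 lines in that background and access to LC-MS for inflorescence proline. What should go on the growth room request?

The watering instructions matter most. On plain water, these transgenics have proline-poor flowers however promising their rosettes, so even perfect viability counts would miss my question. Mild salt brings floral proline close to that of unstressed wild type. I should still expect about half the pollen to be defective, with no evident extra damage, but low overall floral proline will no longer be the explanation.

I am keeping every line and requesting 100 mM NaCl twice weekly, from flowering onset until measurements finish, with wild type and untransformed mutants treated alike to reveal salt's own effects.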